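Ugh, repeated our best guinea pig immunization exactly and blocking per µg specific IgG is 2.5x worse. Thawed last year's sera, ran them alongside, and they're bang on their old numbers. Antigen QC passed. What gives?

Your assay looks fine, so the new antibodies probably really are different. My first bet is cohort variation. Potency per µg specific IgG can shift two- to threefold between cohorts on an identical regimen, for unclear reasons. Guinea pigs are also usually outbred, and your best experiment was probably partly a lucky one, so a repeat tends to fall back. Plot individual animals from both years. Broad overlap, or one or two stars carrying last year's pool, points to sampling luck.

If the whole group has shifted, it could be either the cohort or the immunogen as injected. Routine QC can pass while the blocking epitope is partly misfolded or masked, giving plenty of specific IgG that doesn't block. Compare old and new lots for binding to the ligand or a conformational blocking antibody, plus SEC, and test after formulation if you can. Next, check adjuvant lot, emulsion quality, and animal supplier and age.

Before any of that takes much time, remeasure specific IgG for both cohorts on one plate with the same standard, unless you already did. A shifted standard or coating lot could inflate the new concentrations while the old sera, using their old values, look perfect.

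If the lots differ, remake the antigen. If nothing turns up, randomize one batch of animals between old and new lots, six to eight each. Similar potency would point to a cohort effect. Whenever you test a new design, immunize a fresh comparator group alongside it, and keep last year's sera for checking assay drift.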